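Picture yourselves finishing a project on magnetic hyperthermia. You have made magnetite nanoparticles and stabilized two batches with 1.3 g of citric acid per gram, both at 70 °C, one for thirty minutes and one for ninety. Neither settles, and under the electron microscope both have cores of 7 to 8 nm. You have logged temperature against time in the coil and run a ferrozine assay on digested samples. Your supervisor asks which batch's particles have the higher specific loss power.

Measure how much magnetic oxide each final liquid contains, and divide the heating power by that. This choice can change your answer by a factor of two.

Why won't ferrozine do? Because warm citric acid eats into particles as well as coating them. Often about half the iron ends up dissolved or in pieces too small to give useful heat. Your assay reports all of it, so a more heavily etched batch looks worse even if its surviving particles are just as good.

Here is what you do at the bench. Pipette a known volume into a magnetometer capsule, seal it, cool it to 250 K, and sweep to about five tesla. Take away the signal from water and capsule. Now look at the straight stretch at high field. The cores have saturated there, while paramagnetic iron keeps responding, so don't use the last point. Follow that line back to zero field, and you have the spontaneous moment.

Divide that moment by the aliquot volume and by sigma, the specific magnetization of bare cores, to get the concentration, c. Your microscopy tells you to use about 50 A·m²/kg. Borrow the figure for bulk magnetite and you will exaggerate the performance.

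Next, multiply the sample's heat capacity by its warming rate, allowing for background heating and losses. Divide those watts by the grams of magnetic oxide, which is c times the heated volume. There is your specific loss power.

Now bring back the ferrozine result. Take 0.70c over total iron concentration, and call it F. A low F should come with an upward high-field slope and a rise in field-cooled magnetization at low temperature. The same particles dispersed without citrate should give roughly one. If they don't, question sigma and your calibrations.

Do all this for both batches. Quote sigma, F, frequency and field amplitude, and remember that ten percent uncertainty in sigma contributes ten percent to your answer.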